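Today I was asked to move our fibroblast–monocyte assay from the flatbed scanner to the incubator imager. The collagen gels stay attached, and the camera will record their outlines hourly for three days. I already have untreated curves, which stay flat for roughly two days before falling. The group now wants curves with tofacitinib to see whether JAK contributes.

The natural move is to add drug, load the plate and leave the door shut. But hourly pictures cannot rescue a mistimed dose. Tofacitinib at 1 µM can look inactive when given at setup yet largely stop contraction when started a day in, the reverse of TGF-β receptor inhibition. I will therefore schedule a pause at 24 h, dose previously untreated wells without changing their medium, and compare them with early-dosed and vehicle wells. That hour is only loosely established, so spare wells will get other start times before contraction.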